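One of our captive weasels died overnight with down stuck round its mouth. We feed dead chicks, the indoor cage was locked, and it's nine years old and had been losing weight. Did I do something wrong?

No, nothing you describe suggests you did anything wrong. Nine is very old for a weasel, even in captivity, and with the weight loss, the likeliest explanation is an age-related illness such as cancer or kidney or heart disease. The down is almost certainly from its last meal. It sticks readily to a damp muzzle, and a frail animal may not groom it off. Choking is much less likely, and down on the outside isn't evidence of it.

If you'd like a firmer answer, this is what I'd do:

1. Bag the body and refrigerate it at about 4 C, leaving the down in place. Freeze it only if it can't be examined within two or three days, since freezing damages tissue detail.

2. Ask your vet for a basic necropsy, bringing the weight and feeding records. A look at the throat and windpipe should quickly settle choking, and the teeth and organs may explain the weight loss. If nothing is obvious, tissue sections are the next step, although some deaths in old animals stay unexplained.

3. Clean and disinfect the cage as usual, note the chick batch, and watch the other weasels' appetite and weight for a couple of weeks. If another goes off its food or develops diarrhoea, breathing trouble or unsteadiness, call the vet that day and set the batch aside for testing.

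If the others are well, there's no reason to stop feeding chicks. They're best thawed in the fridge and given as part of a varied diet with whole mice. For other elderly animals, weigh them weekly and arrange a check if they lose around 10% or decline steadily, allowing for normal seasonal changes. It also helps to check their food caches, because a weasel that stashes its meals can seem to be eating well when it isn't.

I'm sorry you lost it. A weasel that reaches nine has very likely been well looked after.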